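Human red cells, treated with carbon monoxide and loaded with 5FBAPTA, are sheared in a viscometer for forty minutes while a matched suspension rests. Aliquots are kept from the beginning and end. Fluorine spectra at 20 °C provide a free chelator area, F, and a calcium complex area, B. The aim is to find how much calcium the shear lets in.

Begin with the fact that a relaxed peak's area is proportional to the chelator in that state. Entering calcium converts free chelator into a one-to-one complex, some of which apparently attaches to protein. Call that portion P. At 20 °C its resonance spreads into the baseline, although it still holds calcium.

Total chelator is therefore proportional to F + B + P, and chelated calcium to B + P. It follows that

f = (B + P)/(F + B + P).

This exceeds B/(F + B) whenever both F and P are present. If P is half of B, a third of the chelated calcium goes unseen, and an apparent fraction of 10/100 becomes 15/105, or about 14%.

That proportion is poorly established, so P must be observed. Wash the aliquots in calcium-free saline, lyse them by freeze-thawing, and record at 37 °C, fitting P at 7–7.5 ppm. Rerunning one lysate cold reveals what disappears.

Finally, a known spike of chelator salt gives C, total chelator per liter of cells. Net flux is Δ(f × C)/40 minutes, and subtracting the resting flux isolates the effect of shear.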